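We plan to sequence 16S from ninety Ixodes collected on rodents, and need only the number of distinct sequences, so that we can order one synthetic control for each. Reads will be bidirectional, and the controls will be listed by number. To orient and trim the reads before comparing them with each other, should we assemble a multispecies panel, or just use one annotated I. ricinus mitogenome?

Leaning on one public record gives me pause, because any error in its name spreads to everything named after it. The mitogenome JN248424.2 is labelled I. ricinus, yet its 16S region perfectly matches I. acuminatus. Anyone assigning species must therefore check that a reference clusters with independently identified specimens, and that the alternatives are covered.

Your reference could be that very record, and your count would be unchanged. It only shows which way a read runs and where the fragment ends, which either species' sequence can do. The differences that you count are among your own reads, and no species name reaches the result.

Use the single mitogenome. Orient the reads, trim them to common ends, collapse identical sequences and order one control for each.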